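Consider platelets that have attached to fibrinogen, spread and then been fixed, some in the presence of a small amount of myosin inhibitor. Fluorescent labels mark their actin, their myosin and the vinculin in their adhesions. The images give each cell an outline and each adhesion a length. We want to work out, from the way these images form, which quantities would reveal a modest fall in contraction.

Length records a structure's extent, which little myosin activity apparently suffices to establish. Signal reflects how much labelled material fills it. Mild inhibition loosens that filling, so we need signal relative to size, at super-resolution.

A background-subtracted STED profile across a bundle integrates its phalloidin, so integral divided by width estimates actin packing, which should fall. Myosin IIA clusters should likewise dim. STORM samples vinculin positions, so DBSCAN gives nanocluster area A, localisations N and density N/A. Expect A to rise and N/A to fall.

Signal also depends on labelling and acquisition, so match both. Evidence is limited, so check force on microposts.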